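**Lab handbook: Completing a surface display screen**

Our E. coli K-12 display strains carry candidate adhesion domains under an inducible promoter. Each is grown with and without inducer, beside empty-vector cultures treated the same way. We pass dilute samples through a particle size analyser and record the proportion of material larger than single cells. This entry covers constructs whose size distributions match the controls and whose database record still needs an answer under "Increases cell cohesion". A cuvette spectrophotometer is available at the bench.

The analyser, like a settling tube, detects clumps present in suspension. It can miss cells that hold together only after close contact. Biofilm staining cannot resolve this, because it depends on surface attachment. Measure release from a pellet before entering "no".

1. Confirm surface display and choose the smallest difference that would matter. A negative verdict depends on both.
2. Dilute late exponential cultures to OD600 0.5 in growth medium, so that pellets start with similar biomass.
3. Spin 5 mL in identical 15 mL tubes (about 3,200 × g, 5 minutes, 4 °C) to force contact.
4. **Do not decant, flick or vortex.** The signal is the intact pellet's resistance to breaking up.
5. Roll at 33 rpm at room temperature, giving every pellet the same gentle agitation.
6. Withdraw 300 µL from the top at 0, 30, 45, 60, 90 and 120 minutes. Dilute by a fixed factor to fill the cuvette and read OD600, which tracks released cells. These settings are only lightly tested, so adjust the spin and schedule in a pilot until controls disperse gradually.
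7. Finish by resuspending completely and reading total OD, because lysis or poorer growth can imitate slow release.
8. Complete at least three independent experiments, with four-hour settling tubes for comparison.
9. Calculate AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2. Compare groups by one-way ANOVA and Tukey's test, using one area per group per experiment, since readings from one tube are not independent.
10. Record dispersal separately from other assays. Enter "no" only if display is confirmed and the confidence interval for the AUC difference falls inside your margin.

Record a reduced AUC as "resists dispersal". Packing and tube adhesion may contribute, and the value establishes neither bond strength, direct binding nor natural function.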